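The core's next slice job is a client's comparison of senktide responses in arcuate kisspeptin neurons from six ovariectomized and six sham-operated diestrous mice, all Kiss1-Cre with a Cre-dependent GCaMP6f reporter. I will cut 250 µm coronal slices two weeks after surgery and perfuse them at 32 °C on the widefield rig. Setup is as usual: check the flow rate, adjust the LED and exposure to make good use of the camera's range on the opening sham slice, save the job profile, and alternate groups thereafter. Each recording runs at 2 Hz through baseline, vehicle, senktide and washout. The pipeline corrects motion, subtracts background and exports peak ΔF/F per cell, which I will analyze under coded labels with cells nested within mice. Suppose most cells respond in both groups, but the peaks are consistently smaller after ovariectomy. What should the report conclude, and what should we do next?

A smaller peak ΔF/F need not mean a weaker response to senktide. Removing ovarian feedback makes these neurons more active, so they may start with higher calcium and brighter GCaMP. That enlarges the denominator and leaves less room to rise, and the same absolute peak would then export as a smaller response. Assuming the reporter uses a constitutive promoter, increased Kiss1 transcription should not itself raise expression after recombination, but resting activity could be enough.

My setup could compound this. I fill the camera's range on a sham slice and then lock the profile, so brighter ovariectomized cells risk clipping during senktide. They would still count as responders, with consistently smaller peaks, which is exactly the supposed result. Real receptor desensitization under sustained neurokinin B release is also plausible, and I cannot choose among these from the exported ratios.

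Other explanations are weaker. Alternating groups spreads LED and perfusion drift across both, vehicle reveals switching artefacts, and 2 Hz is adequate for a slow agonist response. Coding and nesting deal with my expectations and with cells sharing a mouse. None of those protects against a measurement ceiling that one group reaches first, although the raw movies should show whether that is likely.

Before writing the conclusion, I will check the uncorrected frames for pixels at the camera's maximum within each cell, and compare background-subtracted baseline and absolute peak fluorescence by mouse. If peaks clip, the amplitude comparison is invalid and needs repeating with exposure set to leave headroom on an ovariectomized slice, since dropping clipped cells would bias it. If unclipped cells start brighter and reach similar peaks, I will report a smaller fractional rise from an elevated baseline. Only with unclipped peaks and comparable baselines will the report say that ovariectomy reduced the senktide-evoked calcium response, leaving the mechanism open.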